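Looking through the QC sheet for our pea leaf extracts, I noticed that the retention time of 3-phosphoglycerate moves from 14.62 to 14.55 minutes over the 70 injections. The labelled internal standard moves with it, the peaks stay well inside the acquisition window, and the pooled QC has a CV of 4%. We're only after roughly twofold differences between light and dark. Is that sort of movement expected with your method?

Yes, that's normal. A shift of 0.07 minutes is about four seconds, or 0.5%, over 70 injections, and small changes in column condition, temperature or mobile phase readily produce that much.

The labelled standard moving with the peak supports its identity, nothing is being clipped by the window, and a QC CV of 4% is ample precision for twofold differences. There's no need to correct or rerun anything, so go ahead with the light and dark comparison using your ratios to the internal standard.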